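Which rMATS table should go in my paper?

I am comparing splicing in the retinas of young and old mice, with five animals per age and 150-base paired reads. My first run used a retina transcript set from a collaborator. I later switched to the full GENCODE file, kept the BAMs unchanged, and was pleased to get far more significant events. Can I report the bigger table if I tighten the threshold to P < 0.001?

Not on that basis alone. rMATS derives candidate events from the GTF, so isoforms absent from retina can add hits, some genuine and some involving a path your samples lack. Small P values show changing counts and will not exclude all the false structures. Match the tables by coordinates, allowing swapped paths, and flag the new hits. Then verify both paths of each event using long reads, or split reads pooled across ages at every defining junction, including both sides of an included exon. Keep the supported calls, report the unsupported fraction, and confirm key events by RT-PCR, since this screen is unvalidated.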